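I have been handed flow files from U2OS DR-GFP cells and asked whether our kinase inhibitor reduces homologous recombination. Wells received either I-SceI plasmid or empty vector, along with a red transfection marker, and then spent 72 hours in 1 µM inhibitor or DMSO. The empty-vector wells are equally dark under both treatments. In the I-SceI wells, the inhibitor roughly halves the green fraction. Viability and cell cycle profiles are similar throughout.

Can I compare drug with DMSO directly? That goes wrong when a drug makes the integrated reporter fluoresce without the nuclease, because the added green cells hide lost repair. I would then need to remeasure with pre-cut, non-replicating plasmids. But the empty-vector wells already test this, in the same line at the same dose and duration, and the inhibitor adds nothing. The usual comparison stands. I will normalize the green fraction to transfection, divide drug by DMSO within each replicate, and report that recombination at this reporter is roughly halved.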